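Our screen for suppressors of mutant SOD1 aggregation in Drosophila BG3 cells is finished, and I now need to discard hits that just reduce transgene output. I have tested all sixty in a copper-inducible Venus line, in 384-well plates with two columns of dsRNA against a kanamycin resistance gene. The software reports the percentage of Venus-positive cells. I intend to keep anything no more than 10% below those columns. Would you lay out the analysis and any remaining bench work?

Your most important remaining experiment is a test of the kanamycin resistance dsRNA itself. Although flies lack that gene, a single short match could silence something needed for Venus expression. Hits that lower expression equally would pass, however well your two columns agree. This concern rests on limited, qualitative evidence, so your control may prove fine.

1. Check both of its strands against the fly transcriptome for 19-nucleotide matches. Prefer controls with none, because a control's error enters every comparison.

2. Set up a small plate with no-dsRNA wells, your present control and an unrelated control at the same dose. Add identical copper throughout, and repeat on separate days. Include all three on future plates.

3. Extract Venus intensity per cell as well as percent positive, which misses cells that fade but stay above threshold. Divide each control by the no-dsRNA value to get c, with a confidence interval across days.

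4. Read the pattern. Agreement among all three, well inside 10%, means no correction is needed. One low control points to that reagent, which you should replace. Two equally low controls suggest an effect of dsRNA treatment generally, so retain dose-matched controls as your reference.

5. If your control is biased, a tolerance t has been admitting losses of up to 1 − c(1 − t). Were c 0.75, your 10% rule would allow a loss of about a third. Provisionally multiply every hit-to-control ratio by c. Then rerun the retained hits against a validated control in the Venus and SOD1 lines, as the off-target may influence aggregation too.

6. Verify hits with non-overlapping dsRNAs, and sort them into expression changes within 10%, 20% and 30%.

7. Run a copper dilution series to find the smallest expression drop that reduces SOD1 aggregation. Keep your tolerance below it.

Your final calls should survive using either clean control. Until then, describe hits as indistinguishable from this particular dsRNA, whose neutrality remains untested.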